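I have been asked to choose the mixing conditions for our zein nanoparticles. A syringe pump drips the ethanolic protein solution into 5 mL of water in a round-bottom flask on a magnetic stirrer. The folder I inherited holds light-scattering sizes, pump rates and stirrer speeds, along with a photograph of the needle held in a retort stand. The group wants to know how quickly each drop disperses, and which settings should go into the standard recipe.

My first thought is to sweep the stirrer speed and assume that doubling it halves the mixing time. But nobody recorded where that needle was clamped. In a few well-stirred millilitres, a fall of a few centimetres can make mixing roughly five to eight times faster, against three to five times for doubled speed. With weak stirring, the fall may do nothing. I therefore need to vary both together.

I will cross heights of 0, 2 and 3.5 cm with 200, 400 and 800 rpm, measuring from the liquid surface and clamping the needle each time. That grid is the part I must not trim.

To see the mixing, I will backlight the flask in a flat-sided water bath, which reduces reflections. It will hold acidified methyl red and thymol blue, and I will add one drop containing equivalent base. Each condition gets at least four films at 240 frames per second.

For every frame, I will calculate the standard deviation of normalised green intensity in a fixed region. The last ten frames, averaged, give the fully mixed value, and the mixing time is how long the signal takes to complete 95% of its approach to it. Repeats can scatter by several seconds, so I will not trust rankings based on smaller gaps.

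Then I will make real batches and measure size, polydispersity and yield, since the fastest setting could cost us product. In case shear starts protein assembly in the needle, I will hold the wall shear rate, 32Q/(πd³), constant by fixing the flow rate Q and bore d.

My rough ratios rest on one geometry and a stand-in liquid, so my own films must decide. The recipe will state both height and speed, and I will recheck it under sustained feeding.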